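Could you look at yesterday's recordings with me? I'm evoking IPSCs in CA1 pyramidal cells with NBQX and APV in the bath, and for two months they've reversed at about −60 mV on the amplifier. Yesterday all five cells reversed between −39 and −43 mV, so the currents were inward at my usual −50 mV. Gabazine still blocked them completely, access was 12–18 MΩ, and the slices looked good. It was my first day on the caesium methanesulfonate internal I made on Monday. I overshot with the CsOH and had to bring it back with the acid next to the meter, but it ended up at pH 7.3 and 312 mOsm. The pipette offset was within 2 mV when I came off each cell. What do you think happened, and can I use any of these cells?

The acid next to the meter was almost certainly HCl, so you probably added chloride to your internal. A shift from −60 to −41 mV means roughly twice the internal chloride, which takes only about 10 mM extra in a typical low-chloride recipe. The overshoot and correction would also explain the slightly high 312 mOsm. Complete gabazine block says these are still GABA-A currents, and your offsets and access argue against a recording artefact.

The other candidate is a weighing or stock error, such as CsCl replacing some of the methanesulfonate. Check the acid's label and Monday's notes, then record a couple of cells with an old aliquot, if you have one, and a couple with the new batch in the same ACSF. If the old one gives −60 mV, the batch is at fault. If both are shifted, remake the ACSF.

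I'd remake the internal, since diluting won't restore the recipe. Add CsOH in small steps, switching to a dilute stock near pH 7, and correct any overshoot with methanesulfonic acid. Aim for your usual osmolarity, typically 290 to 295 mOsm, and check the reversal in the first cell from every new batch.

Don't pool these five cells with the others for reversal potential, amplitude, charge or excitation/inhibition ratio. At −50 mV, the driving force went from about +10 to −9 mV, so simply flipping the sign could look deceptively reasonable. If you have full current-voltage series, you can calculate slope conductance around each cell's measured reversal, although chloride affects conductance and decay somewhat too. Within-cell measures, such as paired-pulse ratio or percentage drug block, should be usable if the baselines were stable and the currents large enough. Flag the batch and check that your conclusions hold without it. For a main dataset, I'd just repeat the day.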